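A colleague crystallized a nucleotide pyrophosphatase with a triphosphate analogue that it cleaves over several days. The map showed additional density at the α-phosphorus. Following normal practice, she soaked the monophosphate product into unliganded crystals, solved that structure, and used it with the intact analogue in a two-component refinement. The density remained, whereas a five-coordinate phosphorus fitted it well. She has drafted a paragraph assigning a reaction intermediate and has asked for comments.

The refinement excludes only a mixture containing the soaked pose. Product generated within the crystal can remain as inversion left it, with the incoming oxygen opposite the broken bond, even when neither metal nor leaving group is visible. Product supplied from outside can relax and vacate that oxygen position. The leftover peak could thus belong to ordinary product, and two opposed tetrahedra can average to an apparently flat phosphate.

Before claiming an intermediate, she should repeat the original co-crystallization and let it run out without topping up the analogue. With an observed first-order rate constant k, about 3/k gives 95% conversion, although crystal rates may differ and several ages should be sampled. Omit maps must independently show the outer phosphates gone and the monophosphate intact.

She should build that product afresh in several crystals, overlay both references, and see which fills the peak. This comparison matters because the behaviour is documented for just one enzyme. If tetrahedral substrate at q and aged product at 1 − q clear the map, her data do not require an intermediate.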